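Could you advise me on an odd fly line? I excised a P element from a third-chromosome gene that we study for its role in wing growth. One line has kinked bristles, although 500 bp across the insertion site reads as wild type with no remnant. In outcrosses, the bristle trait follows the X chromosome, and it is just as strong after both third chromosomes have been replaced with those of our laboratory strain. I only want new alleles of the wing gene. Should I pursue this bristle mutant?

You can treat the bristle trait as an unrelated mutation.

A clean insertion site would not justify that conclusion by itself. Excision lines can hide an indel of a few bases a kilobase or two from the site, so when a phenotype travels with the excision chromosome, I would sequence the whole gene and several kilobases of surrounding DNA against the parental stock before dismissing it.

Your crosses have already settled the matter. The trait follows the X and persists in flies that no longer carry the excised third chromosome. No lesion near the old insertion can be responsible, and reading more sequence there would tell you nothing about the bristles.

I would proceed in the ordinary way. First, record the trait as an X-linked background mutation, along with the crosses that show it. Second, drop the bristle stock from your allele candidates, unless someone wants to map it for its own sake. Third, carry on screening the remaining excisions for deletions, sequence their breakpoints, and test any wing phenotype by transgenic rescue.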